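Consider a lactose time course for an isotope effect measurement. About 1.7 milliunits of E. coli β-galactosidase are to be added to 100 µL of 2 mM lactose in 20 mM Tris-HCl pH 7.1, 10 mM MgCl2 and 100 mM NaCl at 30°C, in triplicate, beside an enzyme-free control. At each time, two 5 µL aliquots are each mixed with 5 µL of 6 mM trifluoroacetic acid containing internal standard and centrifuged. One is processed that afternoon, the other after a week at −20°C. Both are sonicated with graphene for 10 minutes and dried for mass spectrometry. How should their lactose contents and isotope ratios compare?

I'll start with how fast the reaction runs. Taking the units at face value, 1.7 milliunits turns over at most roughly 1.7 nmol per minute against 200 nmol of lactose. That is a time course of hours, so a few seconds of mixing hardly matters, but enzyme surviving all afternoon would.

Is 6 mM acid enough against 20 mM Tris? Each aliquot contains 100 nmol of Tris and receives only 30 nmol of acid, which looks unpromising. But at pH 7.1, about a unit below its pKa, Tris is already nearly 90% protonated. Only about 10 to 13 nmol of free base remains to consume acid. That leaves nearly 20 nmol of strong acid in 10 µL, giving a pH of roughly 2.7. The trace of enzyme adds negligible buffering, and E. coli β-galactosidase is inactive at that pH. I would need more than twice as much free base to defeat the quench, so it should hold through the wait and sonication.

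Could the acid itself destroy lactose during storage? Freezing concentrates the solutes, perhaps a hundredfold, so the remaining liquid could reach a few tenths molar in acid. Yet lactose hydrolysis at that acidity takes something like hours near boiling, and cooling to −20°C slows it by many orders of magnitude. A week should cost far less than 1%, too little to shift the isotope ratio measurably. Sonication and drying are brief and common to both aliquots, and the internal standard corrects for recovery.

I expect the same-day and frozen aliquots to have the same lactose content and isotope ratio within measurement error. Both should show lactose falling with reaction time, along with the same enrichment of the slower-reacting isotopologue if there is an isotope effect, while the enzyme-free control stays constant. The week at −20°C is acceptable as planned.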